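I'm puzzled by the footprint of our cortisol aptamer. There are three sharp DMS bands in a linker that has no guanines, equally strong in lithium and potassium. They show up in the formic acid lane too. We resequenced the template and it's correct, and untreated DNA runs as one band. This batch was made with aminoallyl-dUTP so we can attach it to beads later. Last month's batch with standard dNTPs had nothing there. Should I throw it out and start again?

No, keep it. The bands most likely mark aminoallyl-dU residues, which, unlike thymine, are cleaved in both the DMS and formic acid reactions after piperidine treatment. That fits bands that appear in both lanes, ignore the cation, and arrived with the modified nucleotide. Untreated DNA would still run as one band.

Check whether the three positions correspond to Ts in the linker. Calling aminoallyl-dU X, read the formic acid ladder as A+G+X and the DMS lanes as G+X, or each X will shift your numbering. Look at the other substituted positions too, since they should also give bands, and one beside a G-tract can pass for an exposed guanine.

To confirm, run both batches through both reactions and with piperidine alone, using 10% for 30 minutes at 90 °C. Expect bands at T positions in only the modified batch. Piperidine alone may or may not produce them, so a clean control doesn't rule this out. If they don't line up with Ts, suspect damage in this prep, such as UV exposure during gel excision, and remake it without UV.

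For the footprint, leave all X positions unscored and compare the guanine protection with last month's batch. Bead coupling at around pH 8.5 is far milder than hot piperidine, so the material should still be usable.

Do check cortisol binding before coupling, because aminoallyl-dUTP also replaces Ts in any binding region made by extension. If binding suffers, use standard dNTPs with a 5′ amino primer, which also gives you a single attachment point.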